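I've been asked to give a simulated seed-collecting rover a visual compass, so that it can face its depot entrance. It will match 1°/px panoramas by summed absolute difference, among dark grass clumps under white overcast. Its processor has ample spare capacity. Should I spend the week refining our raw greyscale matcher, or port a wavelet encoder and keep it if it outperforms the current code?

Computing cost would be the usual objection to wavelets, but we have capacity to spare.

What bothers me is that the swap changes two things at once: it extracts features, and it erases blank areas. When a score adds up differences, merely erasing the biggest distraction can look like better representation. Our biggest is white sky against grass, which probably locks the match onto close outlines that move as the rover drifts. Wavelets could pass the test on sky removal alone, and I'd adopt them needlessly.

So I'll refine the pixels first. I'll take the renderer's sky mask, zero those pixels in stored and current views, and check that the skyline contrast drops. At our resolution, that can lift pixels from about worst to level with edges and ahead of wavelets, though I must remeasure in our vegetation. Wavelets seem to earn their advantage from fine detail, nearer 0.5°/px. I'll adopt them only if they beat the sky-zeroed matcher.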